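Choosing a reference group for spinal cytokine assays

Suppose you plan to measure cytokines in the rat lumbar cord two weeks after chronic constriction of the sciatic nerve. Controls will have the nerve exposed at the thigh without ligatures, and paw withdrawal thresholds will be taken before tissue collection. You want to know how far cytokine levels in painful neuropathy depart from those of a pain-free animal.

A normal threshold cannot certify a control as pain-free. Two weeks after a different sham operation, spinal nerve exposure with transverse process removal, at least a portion of young male Wistar rats respond excessively to strong pressure on the operated-side paw, while threshold and weight bearing look normal. Findings vary among laboratories, and your sham removes no bone, so this is a reason to test your controls, with no guarantee that they behave alike.

1. Add unoperated rats of the same age, and use their retest variation to set the excess that would matter.
2. Before surgery and before collection, film all groups' responses to ascending filaments, continuing past threshold.
3. With identities and wounds concealed, grade each response from 0 (nothing) to 4 (paw licking or biting).
4. Calculate each rat's change at forces above its preoperative threshold, retaining decreases.
5. Accept recovery on this measure only if constricted rats score high and the whole confidence interval for sham minus unoperated falls below your limit.

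Collect cord from all three groups, using shams for the effect of constriction and unoperated rats for normal cytokine levels.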